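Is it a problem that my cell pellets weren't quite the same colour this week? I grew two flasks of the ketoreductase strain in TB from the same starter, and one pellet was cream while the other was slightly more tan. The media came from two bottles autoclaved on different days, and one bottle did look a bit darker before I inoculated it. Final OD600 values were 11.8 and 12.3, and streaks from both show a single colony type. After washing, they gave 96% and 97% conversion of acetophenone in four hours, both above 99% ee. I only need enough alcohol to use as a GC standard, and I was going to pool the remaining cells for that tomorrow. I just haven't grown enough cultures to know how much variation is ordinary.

No, that's ordinary variation, and you can pool the cells tomorrow as planned. The darker bottle is the likely explanation. TB browns to different degrees depending on how long it stays hot in the autoclave, and some of that colour carries into the pellet. Your ODs differ by only about 4%, the streaks look pure, and the conversion and ee are effectively identical.

Keep the washed pellets cold overnight and use the same reaction conditions. If the standard is for chiral GC, run a little racemic 1-phenylethanol alongside it to locate both enantiomers.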